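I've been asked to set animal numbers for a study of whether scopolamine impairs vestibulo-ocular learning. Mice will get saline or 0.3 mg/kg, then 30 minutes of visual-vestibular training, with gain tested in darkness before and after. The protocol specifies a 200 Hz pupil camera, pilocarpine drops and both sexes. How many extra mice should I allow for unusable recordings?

A flat allowance assumes that failures strike at random. But here the treatment blocks the target of something the recording relies on, and losses of that kind pile up in one arm.

Scopolamine occupies the sphincter receptors through which pilocarpine narrows the pupil. I'd lose mainly treated mice, and any that remained trackable might be the least affected. Ordering more wouldn't cure that.

I need to relax the opposing, adrenergic dilator too, by adding brimonidine 0.2%/timolol 0.5% to the pilocarpine. The combination reportedly works where pilocarpine alone falls short. I'll pilot 1–2 μL at injection, with pilocarpine five minutes later, and check that tracking lasts through the final dark test. I'll base the allowance on that pilot, and specify both drops for every group and every baseline.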